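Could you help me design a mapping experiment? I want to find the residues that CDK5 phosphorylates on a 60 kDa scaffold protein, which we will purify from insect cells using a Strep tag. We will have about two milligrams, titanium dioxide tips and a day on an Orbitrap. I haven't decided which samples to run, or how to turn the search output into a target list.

Your protein will have had a history before it meets your enzyme, and you will measure only its final state. Whenever a detector can't distinguish old modifications from new ones, the old ones get credited to the treatment. Concentrating the modified molecules makes even traces count.

Here the history is expression in cells with many kinases of their own, so I suspect that a simple list would overstate what CDK5 does. Even bacterially made substrates can show sites without added kinase, sometimes half of the total, and only in some runs. Results differ between labs and the source isn't settled, so measure this for your material.

Split one batch into at least three reactions with ATP and CDK5, and three with ATP alone. Spike β-casein into each before digestion, then enrich, measure and search them identically, injecting the controls first. Extract every phosphopeptide's peak area in all runs, including those where it wasn't identified, and normalise to the spike. List a site as a target only if it reproducibly exceeds the controls by more than the scatter between replicates.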